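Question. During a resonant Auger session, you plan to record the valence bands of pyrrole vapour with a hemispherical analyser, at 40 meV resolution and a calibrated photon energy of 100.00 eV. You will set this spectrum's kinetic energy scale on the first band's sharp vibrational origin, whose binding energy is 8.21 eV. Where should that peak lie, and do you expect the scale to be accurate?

Model answer. The calibration depends on recognising one member of a vibrational progression, which is risky if the excitation redistributes intensity among the members. On a core resonance, nuclei move before the electron is emitted, and the origin can become unrecognisable. Taking a higher vibrational level for it makes kinetic energies too high, so resonant spectra are referenced to whichever band changes shape least.

That distortion requires a core-excited intermediate. Photons of 100 eV fall far short of the carbon and nitrogen K-edges, near 285 and 400 eV, so ionisation here is direct and the origin is a sound reference. Shift the axis to place it at 100.00 − 8.21 = 91.79 eV, and expect an accurate scale.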